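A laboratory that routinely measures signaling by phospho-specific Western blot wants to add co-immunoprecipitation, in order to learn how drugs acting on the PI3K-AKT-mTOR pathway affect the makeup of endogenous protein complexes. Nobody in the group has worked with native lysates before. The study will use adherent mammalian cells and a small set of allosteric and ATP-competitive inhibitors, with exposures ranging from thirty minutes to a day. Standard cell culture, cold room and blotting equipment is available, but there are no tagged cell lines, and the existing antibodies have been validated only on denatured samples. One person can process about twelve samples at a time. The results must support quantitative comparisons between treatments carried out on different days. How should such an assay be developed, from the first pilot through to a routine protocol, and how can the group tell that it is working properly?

Start with an mTOR IP in one cell line, blotting for mTOR, Raptor and Rictor.

- Lyse cold in 40 mM HEPES pH 7.4, 120 mM NaCl, 1 mM EDTA and 0.3% CHAPS with protease and phosphatase inhibitors. Triton and RIPA disrupt these complexes.
- Screen two or three IP-validated antibodies against IgG, using 1 mg lysate, 2 to 4 µg antibody, three hours' binding and three washes. Keep existing antibodies for blotting.
- Confirm by reciprocal IP or knockdown, and establish linear detection with dilutions.
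- Expect 100 nM rapamycin to reduce associated Raptor within an hour and, in some lines, Rictor by 24 hours. Depending on cells and detergent, rapalogs may lower Rictor within two hours, so pilot both times and don't use it as an unchanging control. Torin1 should suppress signaling without comparable dissociation.
- Blot inputs for phospho-S6 and phospho-AKT S473. Rictor can fall while phospho-AKT holds, because co-IP measures association surviving lysis.
- Include vehicle, IgG and rapamycin in every batch, normalizing partner/mTOR ratios to that day's vehicle.

Fix the protocol once three independent runs agree within roughly 20%.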